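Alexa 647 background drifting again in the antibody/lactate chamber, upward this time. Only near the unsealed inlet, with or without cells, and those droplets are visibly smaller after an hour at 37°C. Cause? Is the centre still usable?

The cause is almost certainly evaporation through the unsealed inlet. Nearby droplets lose water at 37°C, which concentrates the Alexa 647 and raises the background whether or not cells are present. A 10% fall in diameter means about 27% less volume in a spherical droplet, and roughly 37% higher concentration.

The centre is probably usable, provided its droplets have held their size. To check this run:

1. Compare empty droplets in the first and last frames, plotting diameter and A647 background against distance from the inlet. Keep the region where both changes level off. I'd accept about 2% in diameter, with background matching the far side of the chamber.
2. Exclude everything nearer the inlet, plus a margin of one field. Set that boundary from the last frame, because the affected zone spreads with time.
3. Check the lactate channel against nearby empties too. Don't rescue shrunken droplets by background subtraction, since the enzymes are more concentrated and the cells have experienced rising osmolarity.

If the centre has shrunk as well, use only the early frames before the change, provided there are enough to fit a rate. Otherwise, repeat the run.

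Next time, seal both ports straight after filling and before warming, using plugs or a sealant you know tolerates your oil. Leave no air under the seal, as bubbles expand and push droplets around. If the inlet must stay open, attach a short length of oil-filled tubing, humidify the enclosure and image well away from it. A one-hour run with cell-free droplets will confirm the fix. Persistent shrinkage would point to a leaking edge or a permeable material such as PDMS, in which case reseal the chamber or use an all-glass one.

If your earlier drift was downward, that was probably something separate, such as bleaching if the empties faded too. If only occupied droplets faded, compare cells with and without the lactate mix, since mouse B cells plus the mix can destroy A647 and make their IgG unmeasurable. Fading and evaporation can mask each other, so trust droplet diameter over a flat background when choosing which fields to keep.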